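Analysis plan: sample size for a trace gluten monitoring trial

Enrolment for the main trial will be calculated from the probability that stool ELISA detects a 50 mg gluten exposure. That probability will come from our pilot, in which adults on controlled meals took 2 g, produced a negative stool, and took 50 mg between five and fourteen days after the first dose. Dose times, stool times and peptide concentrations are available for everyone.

Crediting every later positive to 50 mg could overstate detection and underpower the trial. Gram doses can yield similar concentrations a week or more afterwards, despite intervening negatives.

We will therefore classify participants as indeterminate when their only positives 0.5–3 days after 50 mg also lie within the 2 g window, which lasts at least eight days. We will calculate detection and enrolment with these participants counted as detected, then as undetected, and budget for the larger trial. Because the window's end is poorly established, we will repeat the calculation using fourteen days.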